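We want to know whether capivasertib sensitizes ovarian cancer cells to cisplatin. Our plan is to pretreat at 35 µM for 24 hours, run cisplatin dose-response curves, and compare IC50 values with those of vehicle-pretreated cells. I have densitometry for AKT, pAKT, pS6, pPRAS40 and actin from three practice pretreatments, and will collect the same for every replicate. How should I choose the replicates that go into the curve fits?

Fit those with even actin and with pS6/actin and pPRAS40/actin reduced relative to vehicle. Allow total AKT to fall without insisting that it does. A day with an ATP-competitive inhibitor, including capivasertib at your dose, can lower AKT itself, so excluding those replicates could remove effective pretreatments and distort the IC50 shift. Use your practice blots as pilots to fix cutoffs before generating curves. Let them also define the expected pAKT response, which is ordinarily upward with capivasertib but can be downward in some settings.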